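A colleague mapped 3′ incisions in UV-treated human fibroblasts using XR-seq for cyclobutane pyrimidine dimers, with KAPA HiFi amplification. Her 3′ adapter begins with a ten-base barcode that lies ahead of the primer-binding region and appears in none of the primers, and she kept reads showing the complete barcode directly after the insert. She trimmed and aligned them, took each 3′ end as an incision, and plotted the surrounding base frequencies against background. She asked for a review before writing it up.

Most people would begin by treating the trimmed ends as cuts, just as she did, and for these libraries that is right.

That reading fails when fragments lacking a 3′ adapter get amplified anyway. KAPA HiFi can extend a primer bound to insert bases resembling the adapter's start, after which trimming removes them and leaves a false motif just downstream. In libraries open to that problem, one checks the genomic flank by read length and, if those bases are enriched, discards the reads they follow.

Her retained reads, however, all contain ten adapter bases that no primer supplies. A primer landing within an unligated insert would not add that barcode, so the junction she trimmed at was made by ligation. Discarding reads for their downstream bases would only remove real incisions.

The analysis can proceed in the ordinary way:

1. Trim at the start of the barcode and align with mismatches allowed, which preserves reads containing deaminated cytosines.
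2. Multiply the number of reads at each length by that length's highest positional dipyrimidine frequency. Set the limits where this value falls away, usually around 22–30 nucleotides for human cells.
3. Place the incision immediately after each read's 3′ base. That base is the highest coordinate on the plus strand and the lowest on the minus strand.
4. Collect the surrounding reference sequence in the read's direction, and compare base frequencies with background sites. Sites at comparable distances from dipyrimidines help separate the lesion's own composition from any preference at the cut.
5. Confirm the lesion's location by plotting, for each length, the mismatch position in reads that differ from the reference only by one cytosine-to-thymine change. Most should lie 4–10 nucleotides from the 3′ end.

Her approach stands, and she can write it up with no additional exclusion of reads or background sites.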